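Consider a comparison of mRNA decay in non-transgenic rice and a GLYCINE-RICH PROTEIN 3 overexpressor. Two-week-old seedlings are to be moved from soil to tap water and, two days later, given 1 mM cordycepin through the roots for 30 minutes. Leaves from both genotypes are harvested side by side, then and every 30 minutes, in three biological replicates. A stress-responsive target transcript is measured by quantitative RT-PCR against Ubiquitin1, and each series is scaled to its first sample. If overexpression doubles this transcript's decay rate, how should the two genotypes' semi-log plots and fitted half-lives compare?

Cordycepin terminates growing RNA chains, so once it has taken effect, the existing transcript is lost without being replaced. For first-order decay, the fraction remaining after time t is exp(−kt). Its natural logarithm falls along a straight line of slope −k, and the half-life is 0.693/k. Ubiquitin1, an abundant and comparatively stable message, corrects for RNA input, while scaling to the first sample removes any difference in starting abundance.

Because the target responds to stress, we might wonder whether uprooting the seedlings, or the time of day, could shift its level and imitate a change in decay. To create a difference between the slopes, such an effect would have to act during sampling and act differently in the two genotypes. Here the seedlings have had two days to settle, whereas responses to handling typically subside within hours. Any lingering induction changes the starting level, which is scaled away, and fresh induction by stress or the clock requires the transcription that cordycepin is inhibiting. Both genotypes also receive the same treatment and are harvested side by side. Handling and timing are therefore very unlikely to create or hide a twofold difference.

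If the non-transgenic decay constant is k, the overexpressor's is 2k, giving a half-life of 0.693/(2k). As an illustration, a transcript with a 60-minute half-life in non-transgenic leaves would stand at about 71%, 50% and 25% after 30, 60 and 120 minutes. In the overexpressor, it would stand at 50%, 25% and 6%, a half-life of 30 minutes.

Both semi-log plots should thus be approximately straight lines from the same starting point, with the overexpressor's falling about twice as steeply and its fitted half-life about half that of non-transgenic rice.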